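An NMR spectroscopist would naturally assume that every proton on a molecule reports the same binding strength. With weak binders, protons can disagree enough to reverse a ranking, for reasons unknown. What I take from this reading is that a tidy fit says nothing about the analysis I didn't choose.

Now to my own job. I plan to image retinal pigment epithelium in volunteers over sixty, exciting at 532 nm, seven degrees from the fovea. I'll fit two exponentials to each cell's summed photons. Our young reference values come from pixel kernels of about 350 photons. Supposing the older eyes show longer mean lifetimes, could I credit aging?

My groups differ in analysis, and neither group's error bars include that choice. Choosing kernels or cells is like choosing a proton, though only retinal experience supplies the direction: pooling can lengthen mean lifetimes, possibly by revealing a thinly sampled slow tail. I could mistake that for age.

So I couldn't credit aging yet. Labs' results are mixed, and the offset can depend on counts and fitting method. I'll run both analyses on the same recordings, report the paired differences, and compare ages under one method. For individual cells I'll use phasor coordinates, calculated directly from the decay, because fit components repeat poorly even after pooling.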